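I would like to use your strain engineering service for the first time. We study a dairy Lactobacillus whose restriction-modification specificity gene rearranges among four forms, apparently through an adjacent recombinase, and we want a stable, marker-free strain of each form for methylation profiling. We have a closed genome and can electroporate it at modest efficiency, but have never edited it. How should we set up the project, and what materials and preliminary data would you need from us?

We would aim to delete the recombinase without leaving a marker, then recover clones frozen in each of the four arrangements. One construct could deliver the whole set, though deletants tend to share the starting culture's dominant form. We suggest a pilot to establish transformation and confirm that the deletion stops switching, followed by construction and validation. Three to five months is a reasonable planning estimate for an unedited isolate.

Please send two glycerol stocks, the species and strain history, the annotated genome with the locus marked, and your evidence for the four forms, including their proportions if known. We also need growth conditions, antibiotic sensitivities (especially erythromycin and chloramphenicol), any transfer restrictions, and your electroporation protocol, with the plasmid, its propagation host and transformants per microgram. Raw PacBio or nanopore files are particularly valuable, since they may already reveal both arrangements and methylation motifs.

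The most useful preliminary experiment is to type 20 to 50 colonies by arrangement-specific PCR and freeze any enriched for each form. Starting from these makes rare forms much easier to recover.

Our first choice would be an in-frame deletion by two-step allelic exchange, using a temperature-sensitive vector with homology arms of about 1 kb, because this needs only a few transformants. Restriction is the likeliest obstacle, and we would address it by removing recognition motifs from the construct or changing its methylation. If the second crossover proves rare, we would add counterselection or a Cas9 nickase.

If forms are missing, we would restart switching in one deletant by supplying the recombinase on a replicating plasmid, then cure it to lock each cell again. This may not enrich rare forms in your strain, so we would check the mixture by PCR before curing. About 30 cured clones give a 95% chance of finding a form present at 10%. If a form is still missing, we would build it directly in the deletion background, and if another recombinase sustains switching, we would alter the repeats while preserving the encoded protein.

We would aim for two independent clones per form, checked for plasmid loss, genome sequence and stability over about 50 generations. For profiling, grow them alongside the parent, harvest at the same growth stage and use unamplified DNA. Consider adding a methyltransferase knockout, which shows which motifs belong to this system and provides a useful baseline.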